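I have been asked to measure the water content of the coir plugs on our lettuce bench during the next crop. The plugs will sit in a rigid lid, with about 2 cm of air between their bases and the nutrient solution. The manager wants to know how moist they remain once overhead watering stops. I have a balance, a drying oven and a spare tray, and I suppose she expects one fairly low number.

Above all, I need to look at the roots where they hang and group the plugs by what I see. There are three possibilities: nothing reaches the solution, roots enter it separately, or three or more cling together in an unbroken wet strand. I will use a mirror through the access hatch, because pulling up the lid could make the very strands I am trying to count.

My reason comes from chrysanthemums in peat cubes, hung a centimetre or two over stirred solution in humid air. Those can be below 30% water by volume when freshly transplanted and above 70% where roots form a bundle, which probably works as a wick. Lettuce in coir is a different system, so I cannot borrow the figures. I do need to check, since one low average could conceal a set of sodden plugs.

At transplanting I will note the date, the plug height and the gap. I also need the plug volume, allowing for the taper, and the time of the last overhead watering.

Soon afterwards I will score the whole bench and take several spares from whichever groups exist. Once the plants are established, I will score and sample again. Plugs with separate roots get measured too, as I have no grounds for calling them dry.

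Each sample goes straight onto the balance, into the oven until its weight stops falling, and back onto the balance. Dividing the grams lost by the plug volume in cubic centimetres and multiplying by 100 gives percent water.

If bundled plugs prove wetter, I will describe that as an association, since age or root contact alone might account for it. The manager only needs to know how wet they are and how many there are. I will give her each group's count and water content, with the days since transplanting beside them.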